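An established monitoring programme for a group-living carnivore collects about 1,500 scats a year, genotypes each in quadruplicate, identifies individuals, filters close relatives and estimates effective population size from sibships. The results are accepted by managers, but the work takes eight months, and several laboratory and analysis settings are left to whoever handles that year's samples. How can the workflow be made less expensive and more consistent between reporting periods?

I would first replace blanket quadruplicates with staged replication. Screen each extract with qPCR or a few reliable loci, discard poor ones, and genotype the rest twice. Accept confident matches to known animals, reserving further replicates for new or ambiguous genotypes. You can test this cheaply by subsampling replicates from previous years and checking that you recover the same individuals.

Use those data to find how few scats give acceptable precision without shifting the estimate, then cap collection per group while preserving geographic coverage. Processing batches as they arrive will also shorten the eight months.

For consistency, put allele calling, matching thresholds, error rates, mating system, priors and run length into one versioned protocol and scripted pipeline, with shared reference samples on every plate. The relative filter deserves most attention, because sibship estimation depends on sibling frequency. Fix its relatedness threshold and apply it only within about one home range. In densely sampled populations, wider thinning can lower Ne, possibly by removing neighbouring breeders. This may vary with species and markers, so try a few distances and lock in the one that best tracks a demographic Ne, if breeding records allow. Run the old and new versions for one reporting period and reanalyse earlier years, so managers don't mistake a method change for a trend.

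If the programme will continue for many years, a SNP panel of around 96 markers can reduce scoring labour further, although you would need to retype known animals to link the records.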